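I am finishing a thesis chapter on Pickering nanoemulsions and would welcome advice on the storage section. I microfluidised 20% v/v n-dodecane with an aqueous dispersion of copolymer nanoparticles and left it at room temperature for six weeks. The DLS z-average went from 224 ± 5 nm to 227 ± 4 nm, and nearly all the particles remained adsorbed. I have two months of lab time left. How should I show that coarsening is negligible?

Treat that conclusion as open. Dodecane droplets can ripen while both the z-average and the adsorbed fraction stay almost constant. Spend six of your remaining weeks following the full size distribution.

1. Prepare a new batch and measure replicates by analytical centrifugation on day zero and every week. Unlike DLS, this separates the sizes before detecting them. Try 2 mm cells, 1% v/v droplets and steps from 500 to 4000 rpm.

2. Calculate d = √[18ηv/(Δρa)] from the aqueous viscosity η, creaming velocity v, density difference Δρ and acceleration a. Taking 0.75 g/cm³ as the droplet density neglects the shell but serves for relative changes.

3. Make the overlaid volume-weighted cumulative distributions your main figure. Tabulate their means and standard deviations, and describe any coarse tail or second mode. Broadening beyond replicate scatter counts as ageing even with a steady mean.

4. For support, reopen your DLS polydispersities, look for large droplets under a microscope and age a squalane control. If only the dodecane changes, ripening is the likely cause.

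This behaviour is known from only a few related formulations, so yours may pass. Call coarsening negligible only if the whole distribution holds.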